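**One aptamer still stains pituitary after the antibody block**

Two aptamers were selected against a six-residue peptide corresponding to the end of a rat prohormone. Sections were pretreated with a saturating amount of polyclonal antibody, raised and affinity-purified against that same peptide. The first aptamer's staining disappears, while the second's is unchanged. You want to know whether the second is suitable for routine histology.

Treat the persistent signal as probably off-target. Genuine staining can survive a block when the peptide has room for two epitopes, as one of about 14 residues does, and the antibodies occupy just one. Six residues amount to a single small epitope. A bound antibody leaves no realistic room for an aptamer, so a search for a second site is unnecessary.

Confirm the result in the usual way.

1. Pretreat neighbouring sections with either the blocking antibody or an equal concentration of nonimmune IgG. Keep the antibody present during staining so that the site stays occupied.
2. Run both aptamers, a labelled scrambled control and a blank without probe.
3. Photograph them at one exposure, subtract the blank, and compare blocked with control intensity.

If the first aptamer again goes dark, the block is working. If the second again stays bright, withdraw it from histology and continue with the first. Similar staining by the scrambled control suggests general stickiness of the DNA or label. Knockout tissue, where obtainable, gives firmer validation of the probe you retain.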